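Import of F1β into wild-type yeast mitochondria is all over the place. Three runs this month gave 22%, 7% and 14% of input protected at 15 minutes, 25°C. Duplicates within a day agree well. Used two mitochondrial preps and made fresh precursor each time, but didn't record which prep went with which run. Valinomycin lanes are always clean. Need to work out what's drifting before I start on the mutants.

My best bet is a difference between the two mitochondrial preps, followed by variation between translations. Good duplicates argue against pipetting, and clean valinomycin lanes show that the signal is real import, though not that the potential was equally strong each day.

You can separate these in one afternoon. Test both preps against two independent translations, using the same buffer and fresh NADH and ATP, and sample at 3, 7 and 15 minutes. Remeasure both protein concentrations first, and include Su9-DHFR if you have it.

If the difference follows the prep, compare membrane potential with DiSC3(5) and replace the weaker one. If it follows the translation, standardise the time before use and the lysate volume, and spin out aggregates at 100,000 g for 15 minutes. If all four combinations agree, suspect daily variation in NADH, thawing or proteinase K treatment, and move to single-use aliquots. Also check that the input band is unsaturated and quantified consistently, since it sets every percentage.

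Some variation in absolute import is normal, so you needn't eliminate it before starting. Grow and isolate each mutant alongside its own wild type, import from one precursor mix, and express rates in the linear range relative to that day's wild type. Confirm differences with independent preps, and record the prep on every gel.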